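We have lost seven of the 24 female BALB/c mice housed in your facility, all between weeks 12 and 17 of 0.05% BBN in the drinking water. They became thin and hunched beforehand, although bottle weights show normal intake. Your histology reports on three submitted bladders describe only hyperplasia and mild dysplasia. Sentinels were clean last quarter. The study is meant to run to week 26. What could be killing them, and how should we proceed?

My best bet is invasive urothelial carcinoma of the renal pelvis or ureter, possibly causing obstruction and kidney failure. Female BALB/c mice can develop this by now on BBN with little bladder disease, so bladder histology misses it. Pyelonephritis is next, and clean sentinels wouldn't exclude it.

Have our veterinarian examine the survivors today and euthanize any thin, hunched animals for full necropsy, with serum urea, creatinine and kidney culture. Submit both kidneys and entire ureters attached to the bladder, plus liver, lungs and any stored carcasses. We'll section both pelves and ureters even if they look normal, since tumors can be small and are often unilateral.

Pause BBN meanwhile, ultrasound the kidneys for hydronephrosis, watch for hematuria and weigh daily, euthanizing at your protocol's limits. If tumors are confirmed, bring the endpoint forward to now, since stopping BBN won't reverse them. Infection alone may be treatable. With 29% already lost, week 26 looks unrealistic, and for bladder cancer I would restart with male C57BL/6 mice.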